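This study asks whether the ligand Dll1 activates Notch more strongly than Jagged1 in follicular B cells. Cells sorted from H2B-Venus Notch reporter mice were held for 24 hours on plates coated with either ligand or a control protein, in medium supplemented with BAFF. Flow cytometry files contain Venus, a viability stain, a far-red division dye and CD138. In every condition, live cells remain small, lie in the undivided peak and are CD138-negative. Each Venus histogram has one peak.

Venus intensity can understate Notch history when B cells divide and move toward the plasma cell fate, because differentiating cells are more often dim even within one generation. It can also mislead in marginal zone cells, many of which start dim despite expressing Notch targets. These samples consist of resting follicular cells, which retain the reporter, so we will use the standard intensity comparison.

We will gate live single cells, take the median Venus fluorescence of each well, and subtract the median of reporter-negative follicular cells acquired with the same settings. A single median is a suitable summary because each distribution has one peak. Replicate wells will be averaged within each mouse.

For each ligand, induction will be the corrected median minus that of the same mouse's control wells. We will report the paired difference between Dll1 and Jagged1 induction with its 95% confidence interval, treating the mouse as the experimental unit. Greater induction will be read as greater Notch reporter activity accumulated over the incubation under these coating conditions.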